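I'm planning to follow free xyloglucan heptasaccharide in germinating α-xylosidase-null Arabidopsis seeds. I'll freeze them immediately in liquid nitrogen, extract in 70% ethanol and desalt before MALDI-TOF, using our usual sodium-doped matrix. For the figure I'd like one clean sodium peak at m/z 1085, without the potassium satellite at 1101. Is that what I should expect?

Many would ask about enzymes acting after harvest, but prompt freezing and ethanol deal with that. I would ask instead why the satellite has a name when all you know is its mass. Close relatives can be indistinguishable on a single scale, so we count too few of them. Blots of the cell-death protein gasdermin D can show two almost coincident fragments that get scored together, although only one matches the activated form.

Your overlapping pair is the potassium adduct at 1101.312 and the oxidized sugar's sodium adduct at 1101.333. These seeds can contain a great deal of the latter, so expect 1101 to persist. Blaming poor desalting would cost you a major product.

Treat that peak as possibly oxidized even if sodium partly shrinks it. Put the extract through size exclusion in 50 mM ammonium formate with 0.1% formic acid, coupled to high-resolution negative-mode MS/MS. Oxidation keeps its 15.995 Da shift there, from 1061.341 to 1077.336, and turns the 120 Da cross-ring loss into 136. Show both forms in your figure.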